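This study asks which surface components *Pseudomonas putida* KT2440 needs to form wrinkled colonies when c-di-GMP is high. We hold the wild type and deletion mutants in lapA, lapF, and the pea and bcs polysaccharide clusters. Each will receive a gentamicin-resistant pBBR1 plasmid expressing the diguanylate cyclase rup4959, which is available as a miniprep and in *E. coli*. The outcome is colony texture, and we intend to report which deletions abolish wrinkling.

**Strain construction.** All strains will receive the plasmid by triparental mating. Electroporating the miniprep would be quicker, but that route reportedly rearranged pBBR1 plasmids carrying rup4959, whereas conjugation did not. An inactive plasmid could still confer resistance and pass colony PCR, making a dispensable gene look necessary for wrinkling.

1. Recipients will be grown overnight at 30°C, and the *E. coli* donor and pRK600 helper at 37°C, each with its antibiotics. Wild-type and empty-vector matings will run in parallel.
2. About 0.75 mL of each partner will be pooled, pelleted, rinsed, and resuspended in 50 µL LB.
3. The mixture will be incubated overnight at 30°C on a 0.45 µm filter on nonselective LB agar.
4. Cells will be collected in 10 mL M9 buffer, serially diluted, and plated on LB with 100 µg/mL nitrofurantoin and 50 µg/mL gentamicin. Chloramphenicol is unsuitable for removing *E. coli* because pRK600 confers resistance. Each parent plated alone must fail to grow.

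**Scoring.** At least 50 exconjugants per strain will be streaked on selective LB and examined under a stereomicroscope after 48 hours at 30°C. We will tabulate the proportion of each morphology before choosing clones, and retain every type.

**Interpretation.** A deletion will be said to abolish wrinkling only when four conditions are met.

1. Plasmid recovered from smooth clones matches the original by restriction digestion or whole-plasmid sequencing.
2. The strain has been cured by growth without gentamicin, with loss confirmed by sensitivity and extraction.
3. Another 50 exconjugants from a fresh mating of the cured strain remain smooth. Uniform wrinkling would instead implicate the earlier plasmid.
4. Complementing the deletion restores wrinkling.

**Uncertainty.** The rearrangement report is qualitative and comes from one laboratory, so we will assume no particular error rate and rely on our own plasmid checks.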